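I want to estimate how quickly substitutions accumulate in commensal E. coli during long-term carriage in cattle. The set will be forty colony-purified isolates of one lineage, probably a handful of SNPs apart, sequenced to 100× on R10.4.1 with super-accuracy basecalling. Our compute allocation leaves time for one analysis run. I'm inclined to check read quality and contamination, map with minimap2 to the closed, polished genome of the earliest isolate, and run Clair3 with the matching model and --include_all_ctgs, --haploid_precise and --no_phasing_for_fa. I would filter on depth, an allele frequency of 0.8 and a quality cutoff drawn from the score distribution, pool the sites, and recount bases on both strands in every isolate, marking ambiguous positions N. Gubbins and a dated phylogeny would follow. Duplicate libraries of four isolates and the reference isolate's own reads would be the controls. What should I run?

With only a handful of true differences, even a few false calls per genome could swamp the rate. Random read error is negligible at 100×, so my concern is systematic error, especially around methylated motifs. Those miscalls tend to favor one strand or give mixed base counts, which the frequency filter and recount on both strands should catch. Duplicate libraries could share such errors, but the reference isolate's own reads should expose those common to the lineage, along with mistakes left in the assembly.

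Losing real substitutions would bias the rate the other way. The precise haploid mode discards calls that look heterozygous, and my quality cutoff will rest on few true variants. Would anything downstream tell me that a real site had been discarded? The recount visits only reported positions, so a SNP dropped in every carrier stays lost. Duplicates could agree on the omission, and the reference reads contain no substitutions to lose.

Pure colonies ought to give nearly fixed alleles, so theory would not predict much trouble. It took experimental testing of Clair3 to show that real SNPs with good depth, quality and allele frequency can still be labelled heterozygous. The evidence covers few lineages and one version, but even occasional losses would slow my estimated clock.

In my one run, I will call the same alignments with both Clair3 and BCFtools, filter each on its own score distribution, and pool both candidate lists before recounting in all forty isolates. An allele will need clear support on both strands, or it becomes N. Confirmed sites found only by BCFtools will show whether the loss occurs here. Gubbins and dating will follow on the combined calls.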